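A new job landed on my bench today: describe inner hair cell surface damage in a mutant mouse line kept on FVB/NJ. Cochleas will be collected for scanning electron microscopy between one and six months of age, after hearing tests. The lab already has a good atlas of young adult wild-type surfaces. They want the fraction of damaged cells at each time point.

I need wild-type littermates at every collection age, with some ears reserved for looking inside the cuticular plate. In this strain, normal plates can be enlarged and knobbed by about four months and overhang supporting cells by six. The young atlas would make me call those cells damaged, and good hearing would give me no warning.

I will match cochlear position and viewing angle, log area and knobs separately, and derive criteria for each age. If many older controls fail, I am probably scoring age.

Doubtful bulges go to radial sections for transmission electron microscopy. Uniform dense matrix indicates a normal plate, whereas discontinuity or displacement to the cell border indicates pathology. I will also label actin, spectrin and microtubules, looking for central gaps that microtubules have filled. That sign comes from young mice, so it needs checking in my older controls.

Then I can report affected cells over cells examined, separately for plates and bundles. The normal timing rests on one colony, so I will confirm it in ours.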